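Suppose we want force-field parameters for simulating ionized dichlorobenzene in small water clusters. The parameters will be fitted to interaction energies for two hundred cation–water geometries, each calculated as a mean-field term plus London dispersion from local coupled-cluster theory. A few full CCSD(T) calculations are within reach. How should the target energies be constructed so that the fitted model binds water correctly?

Each target arises from a sum of two separately calculated pieces. The coupled-cluster interaction energy is

ΔE = ΔE(HF) + dispersion + nondispersive correlation + triples.

HFLD drops the last two terms, relying on their cancelling. Dispersion needs a restricted determinant, such as quasi-restricted orbitals (QROs), but barely depends on the reference. Changing the reference therefore mainly changes ΔE(HF), and any error there passes into the fit. Nothing obliges us to reuse the restricted energy, so we can write

target = E(UHF, complex) − E(UHF, cation) − E(UHF, water) + dispersion(QRO),

with all unrestricted Hartree–Fock (UHF) energies in the basis of the complex.

The algebra doesn't select UHF. It is the default because, for unknown reasons, it is more accurate on average for halobenzene radical cation–water complexes. To confirm it for our dichlorinated ion, we compare UHF, restricted open-shell and QRO totals with converged CCSD(T) at a representative geometry. We also inspect ⟨S²⟩ throughout, since thin evidence indicates that strong contamination can make UHF worst.

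We fit to UHF-based targets if they pass, restricted ones if clearly closer, and full DLPNO-CCSD(T) if all miss.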